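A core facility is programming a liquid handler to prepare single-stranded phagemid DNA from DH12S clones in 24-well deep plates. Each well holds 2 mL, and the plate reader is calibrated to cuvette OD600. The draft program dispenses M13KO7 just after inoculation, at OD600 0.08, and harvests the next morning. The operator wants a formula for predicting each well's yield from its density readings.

Secreted DNA tracks the cells initially infected, so harvest density misleads. That count equals infected fraction × OD600 at infection × 8 × 10⁸ × mL. At 3–5 phage per cell, the fraction approaches one, so extra helper adds nothing. With volume fixed, only infection density remains, and its benefit plateaus near 0.6. Dispensing at 0.08 should therefore give several-fold less DNA. Wait for 0.6, add about 3 × 10⁹ pfu per well, and avoid subsequent dilution, which can abolish production. Laboratories' findings differ, so compare both timings on a gel.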